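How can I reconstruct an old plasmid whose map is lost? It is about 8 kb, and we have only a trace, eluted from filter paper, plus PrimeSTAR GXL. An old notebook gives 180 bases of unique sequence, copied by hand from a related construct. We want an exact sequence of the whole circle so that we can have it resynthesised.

Best answer: You must prime from a record that may differ from your sample. A slightly mismatched primer can still work, and then stamps its own sequence on the copies. Outward primers placed back to back would thus write about 50 notebook bases into your synthesis order, errors included.

Your known stretch has room for an inward pair, and that needn't restrict you to the bit between them. On a circle of your size, GXL also amplifies the entire plasmid plus the overlap, only slightly less efficiently than with outward primers. Why is unexplained. Each binding site gets a second, internal copy, which should show the plasmid's own bases.

Space the 5′ ends about 130 bp apart, and run 30 cycles with annealing at 60°C and two minutes at 68°C. Purify the upper band from 0.7% agarose, sequence it and assemble de novo. Trim the terminal oligos, merge the repeated ends, and take each site from reads continuing past its primer's 5′ end.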